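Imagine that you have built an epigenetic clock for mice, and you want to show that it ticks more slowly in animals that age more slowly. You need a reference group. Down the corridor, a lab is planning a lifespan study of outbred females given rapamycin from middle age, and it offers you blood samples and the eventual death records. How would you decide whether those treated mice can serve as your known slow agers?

Most of you would fit a Gompertz line to log mortality and accept the group if treatment flattened it. Now, in genetically diverse females, rapamycin can do that dramatically, nearly doubling the time mortality takes to double. And in another cohort, with different chow, cages and feeding times, it can leave both slope and baseline without significant change. The drop in hazard is about a quarter either way. Perhaps the two parameters are just trading off in the fit, or perhaps the drug really acts at different ages. We can't yet tell.

Think what that does to your validation. You could pass or fail a clock against a label that the next cohort wouldn't support, however impressive the first P value.

So establish the benefit with Kaplan–Meier curves and a Cox model. Then find independent cohorts, fit them from the same starting age, and put intervals on the differences between their slope effects and between their baseline effects. If flattening recurs, you have a reference for those conditions. Meanwhile, accept the blood, and test whether your clock detects a life-extending treatment.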